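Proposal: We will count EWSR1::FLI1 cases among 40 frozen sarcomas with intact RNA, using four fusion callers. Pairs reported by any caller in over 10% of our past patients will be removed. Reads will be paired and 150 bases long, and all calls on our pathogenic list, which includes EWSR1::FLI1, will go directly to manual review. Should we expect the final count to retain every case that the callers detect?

Review: Degradation is the usual concern in a fusion survey, but this RNA is intact.

I paused instead over a blacklist to which any one of several programs can contribute. Such a list inherits the mistakes of its least selective contributor, so a real event can appear too common to be believed. If one of these four callers often reports a true driver in patients who lack it, that driver could pass 10% and be deleted even where all four agree.

That may well happen to some pairs here. To change this count, however, the table would have to decide the fate of EWSR1::FLI1, and calls of that pair reach a reviewer whatever their frequency. Expect no detected case to be lost to the filter, and run the survey as proposed.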